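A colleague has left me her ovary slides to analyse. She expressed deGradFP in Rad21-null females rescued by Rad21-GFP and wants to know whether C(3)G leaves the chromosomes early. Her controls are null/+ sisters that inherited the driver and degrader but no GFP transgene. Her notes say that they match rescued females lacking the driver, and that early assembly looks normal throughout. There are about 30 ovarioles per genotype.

Most people would simply compare the experimental females with the heterozygous sisters, so I will check whether anything speaks against that.

Induced heterozygotes become a poor baseline when they contain a destructible version of the protein. It enters the structure alongside the normal version, and its removal can cause roughly half the full defect even though one gene copy is ordinarily enough. Labs have had mixed results on this, so with tagged/+ animals I would check by scoring them with and without induction.

These sisters did not inherit Rad21-GFP. The degrader recognizes the tag, so all their Rad21 stays intact. Their agreement with the undriven females also argues against trouble from toxicity or dosage.

I can go ahead with her controls. I will stage the chambers by size in equatorial sections, note when C(3)G becomes nucleoplasmic apart from dots on chromatin, and run a Mann-Whitney test. I will report the shift in stages as it stands.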